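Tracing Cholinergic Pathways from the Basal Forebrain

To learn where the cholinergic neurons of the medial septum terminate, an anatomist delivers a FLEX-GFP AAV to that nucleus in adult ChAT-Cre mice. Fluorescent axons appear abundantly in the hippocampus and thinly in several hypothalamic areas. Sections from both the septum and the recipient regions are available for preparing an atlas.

Most people would check the septal cell bodies and then accept every green axon. Yet FLEX vectors can express without Cre, and a few neighboring GABA or glutamate neurons could produce an apparent cholinergic target. Instead, stain each recipient area for GFP and the vesicular acetylcholine transporter. Admit it to the atlas only when confocal stacks show the transporter inside successive varicosities of the GFP axons, and treat other fibers as unverified. The extent of leak here is uncertain, so measure the double-labeled fraction of GFP axon length in each area.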